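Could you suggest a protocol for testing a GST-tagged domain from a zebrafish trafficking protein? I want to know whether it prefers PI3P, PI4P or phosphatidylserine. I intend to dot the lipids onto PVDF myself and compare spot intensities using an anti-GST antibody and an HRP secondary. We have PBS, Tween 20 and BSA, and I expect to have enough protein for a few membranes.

The usual approach is to block the membrane and then add protein for an hour, but this can weaken or erase real spots, so your domain could look more selective than it is. Blocking and binding together for slightly longer gives clearer, more repeatable signals, although the added time may explain some of that gain.

Spot 1 µL of each lipid in 65:35:8 chloroform:methanol:water, using tenfold dilutions from 10 to 0.01 mg/mL, and dry for 30–60 minutes. Make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST) and add your domain at 1–5 µg/mL. **Place the dry membrane directly in this mixture and rock for 1.5 hours at room temperature.**

Give it four 10-minute PBST washes. Apply each antibody for an hour in blocking buffer, washing the same way after each, and image below saturation. Include a solvent spot, nonbinding lipids, GST alone and a known binding pair.

Overlays can give false positives in either format, so confirm the binders by liposome sedimentation before you report a preference.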